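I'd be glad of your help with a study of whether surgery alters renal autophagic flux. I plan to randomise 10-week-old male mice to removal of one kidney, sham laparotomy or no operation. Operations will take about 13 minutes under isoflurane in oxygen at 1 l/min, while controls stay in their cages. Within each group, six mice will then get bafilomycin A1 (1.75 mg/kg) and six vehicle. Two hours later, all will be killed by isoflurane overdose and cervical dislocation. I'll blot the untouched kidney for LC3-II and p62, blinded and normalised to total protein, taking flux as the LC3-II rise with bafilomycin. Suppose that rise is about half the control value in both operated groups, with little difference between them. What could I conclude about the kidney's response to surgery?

Let's list what the operated mice receive that the controls don't, starting with isoflurane and oxygen. Isoflurane can lower blood pressure, cool the animal and alter metabolic signalling, while oxygen can shift redox state. But exposure lasts 13 minutes and ends before our 120-minute measurement begins. Excess oxygen clears within minutes, and most of the isoflurane soon follows. Even if flux stopped completely for another 15 minutes, we'd lose only about an eighth of the accumulation. Halving it takes the equivalent of an hour's complete arrest. A lingering anaesthetic effect is possible, but the wound, pain and stress hormones persist throughout and are much likelier drivers, provided the mice are kept warm. The terminal overdose is brief and shared by everyone.

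Next we take bafilomycin and its vehicle. Solvent and injection stress are matched, so they largely subtract out. Surgery could change drug delivery, particularly if we inject into a recently opened abdomen, but with a closed wound and promptly recovered mice, a loss large enough to halve the response is unlikely. Removing a kidney should matter little for clearance of such a lipophilic drug, and the agreement between the operated groups fits that.

Then we look at what the subtraction hides. A smaller rise could mean either less autophagosome formation or degradation that was already impaired. The vehicle lanes help us here: raised LC3-II and p62 would favour impaired clearance, while unchanged or lower LC3-II would favour reduced formation. We shouldn't demand much movement in p62 within two hours.

We can reasonably conclude that abdominal surgery under isoflurane roughly halves autophagic flux, as measured by LC3-II accumulation, in the untouched kidney over the next two hours, and that nephrectomy adds no detectable effect beyond sham. An anaesthesia-only group would be needed to apportion the effect formally, but the conclusion about the operation stands without it.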